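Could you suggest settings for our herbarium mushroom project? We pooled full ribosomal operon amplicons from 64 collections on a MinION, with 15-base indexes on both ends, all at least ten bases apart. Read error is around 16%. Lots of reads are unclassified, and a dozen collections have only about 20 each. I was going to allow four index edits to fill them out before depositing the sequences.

Keep both indexes mandatory, at two edits each. With reads this noisy, four edits lets collections leak into one another despite the index spacing, and polishing may leave around ten times as many errors.

Try three edits for your sparse dozen, then resequence any with fewer than 30 filtered reads, aiming for at least 100. Subsample a few deep collections against independent references to see where extra reads stop helping. These settings have not been widely validated, so compare several and stay below the one where foreign taxa surge.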